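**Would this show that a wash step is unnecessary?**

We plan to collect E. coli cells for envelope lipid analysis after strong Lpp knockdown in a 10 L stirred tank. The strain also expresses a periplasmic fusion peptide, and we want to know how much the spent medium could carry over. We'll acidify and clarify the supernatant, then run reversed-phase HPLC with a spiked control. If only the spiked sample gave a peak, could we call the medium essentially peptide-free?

**Best answer**

You would be inferring absence from a test that has to reach its target first. Anything behind a barrier that the reagent cannot cross gives the same blank as nothing at all. An intact tadpole's notochord can fail to stain for RNA that it really contains, because the reagents barely enter until it is cut open.

Your equivalent barrier is probably the outer membrane vesicles shed after Lpp depletion. The spike lies outside them, so it shows only that free peptide is detectable. You could skip the wash while the medium still carried plenty of product.

So no, that result wouldn't clear it. In strongly depleted stirred-tank cultures, acid treatment followed by HPLC can miss nearly all extracellular peptide, even if the assay works in microtiter plates. Pellet the cells and keep the supernatant unfiltered and unacidified. Heat it in SDS sample buffer and run a Tricine gel with purified standards and a sample from before product induction. Quantify the intact band, confirming its identity by immunoblot if needed. Believe an HPLC negative only after the two methods agree on real samples across the tank run.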